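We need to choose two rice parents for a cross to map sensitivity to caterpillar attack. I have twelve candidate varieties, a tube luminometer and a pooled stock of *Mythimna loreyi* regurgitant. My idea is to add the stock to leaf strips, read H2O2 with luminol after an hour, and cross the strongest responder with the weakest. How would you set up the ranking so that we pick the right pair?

Dialyze the regurgitant before ranking anything. The crude stock suppresses luminol light even at 1:500, so a responsive variety could appear silent and become your "weak" parent. Further dilution sacrifices elicitor activity, and heating is unlikely to remove the interference.

1. Clear the pool by centrifugation and note its volume.
2. Dialyze it with a 3.5 kDa cut-off. Overnight in plenty of cold water, changed several times, is a sensible start. Save what stays inside.
3. Test it at working strength without leaves, with and without 2 µM H2O2. After five minutes, the added peroxide should raise the signal about as much as it does in water. If it falls well short, keep dialyzing.
4. Treat rested strips from several plants per variety at 1:100, multiplying the dose by recovered volume divided by starting volume.
5. Read before treatment and after one, three and five hours. Convert to H2O2 and rank the increases above each variety's water control.

Confirm the extremes before crossing. Your trait will be responsiveness to the high-molecular-weight fraction, since small elicitors can be lost.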